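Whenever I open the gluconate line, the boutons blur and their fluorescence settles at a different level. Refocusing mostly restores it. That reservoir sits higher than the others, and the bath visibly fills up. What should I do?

Lower the gluconate reservoir and match its flow to the other lines. The extra height is almost certainly delivering saline faster than the outlet removes it, and the changing bath load shifts your focus. Collect each line's output for a minute and adjust the height or a flow regulator until they agree within about 10 percent, typically at 1 to 2 ml per minute.

If the bath still rises, clear the suction line and fix its tip at the level you want. A bevelled tip that sips continuously is steadier than one that gulps. If the level holds but the image still blurs, check that the coverslip is firmly clamped and that both solutions arrive at the same temperature.

To test the fix, put control saline in both reservoirs and switch without stimulating. Focus and brightness should stay put. Then try gluconate. Any step remaining in sharp focus points to the solution, so check its pH at bath temperature and its osmolality. If those match, it may be a real effect of low chloride, so let it settle and take a fresh baseline before stimulating.

If a little movement persists, use focus lock, or switch between movies and refocus. Exclude the blurred stretches from existing recordings, since defocus changes bouton intensity and ordinary registration won't correct it.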